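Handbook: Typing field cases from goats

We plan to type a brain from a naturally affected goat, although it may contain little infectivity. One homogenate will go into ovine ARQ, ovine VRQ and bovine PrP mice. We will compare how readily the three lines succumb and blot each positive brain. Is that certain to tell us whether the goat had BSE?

No. Experimental goat BSE transmits far less efficiently in VRQ mice than in both other hosts, but that gap is unproven for natural cases, low-titre samples and mixtures. It is still the place to start.

1. Keep all three lines, because band size misleads. Experimental goat BSE gives 21K in some tgShpIX ARQ mice, while scrapie often gives 19K in VRQ and bovine PrP mice.
2. Calculate efficiency as fraction positive times survival score, to capture both frequency and speed. Means below 200 days score 1.00. Successive 100-day bands score 0.83, 0.67, 0.50 and 0.33, and 600 days onward scores 0.17.
3. Test the scale on existing references before inoculating. Shift each mean by its standard error, and proceed only if BSE retains a wide gap that no scrapie approaches.
4. Require a VRQ deficit of about 0.5 or more against both hosts, since scrapie can trail ARQ alone.
5. Confirm with individual bovine PrP blots, because BSE is mostly diglycosylated and scrapie-derived 19K much less so.
6. Make a call when profile and blots agree. If they conflict, or every line transmits poorly, record the case as inconclusive.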